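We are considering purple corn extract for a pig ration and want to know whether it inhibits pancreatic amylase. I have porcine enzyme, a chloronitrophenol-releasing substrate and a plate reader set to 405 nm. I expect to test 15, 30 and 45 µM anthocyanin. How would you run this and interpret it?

Most people would subtract enzyme-free blanks and take an undiminished rate to mean no effect. With black carrot extract, that reasoning can miss inhibition that calorimetry reveals at 100 µM. Purple corn need not do the same, but whether optics or assay concentrations account for that disagreement, it deserves the same follow-up.

Let the extract stand at assay pH for an hour, then run your plate. Include 0–35 µM chloronitrophenol standards with and without each extract dose at matching pH, because results are not uniform across labs and you need to know how your material behaves.

If the enzyme rates equal or exceed the control, move to a titration calorimeter even when the standards agree. Prepare about 1 mM substrate at 37 °C in three ways: alone, with extract verified at 100 µM anthocyanin, and with 100 µM cyanidin-3-glucoside. Start each with a single enzyme injection to about 5 nM and record back to baseline.

Report the extract as inhibitory at that dose if initial power falls and the reaction lengthens, and as showing no detectable inhibition if neither assay slows.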